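Can equal treatment make an unfair test? Glial progenitors yield few dopamine neurons in the conversion medium also used for fibroblasts, but many more in a different base without the drug cocktail. Being closer relatives of neurons, they possibly need less help.

Likewise, indole shields Pseudomonas bacteria from an antibiotic, but mutations can move the effective dose. A mutant tested only at its parent's dose may appear defenceless. In both cases, a borrowed condition conceals what a candidate can do.

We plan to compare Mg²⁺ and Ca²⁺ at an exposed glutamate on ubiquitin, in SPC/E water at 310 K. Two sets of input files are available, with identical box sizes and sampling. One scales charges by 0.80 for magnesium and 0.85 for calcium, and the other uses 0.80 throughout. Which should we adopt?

| Candidates | Common condition | Underrated |
|---|---|---|
| Cell types | Medium | Glia |
| Strains | Indole dose | Mutant |
| Ions | Factor of 0.80 | Ca²⁺ |

The last entry is a particular fact about these ions, probably arising because coordinated calcium gives up less charge. The uniform files could credit the glutamate with some 3 kJ/mol of magnesium selectivity that it lacks.

Adopt the first set, and verify each ion against acetate, scaling the partner's charges too and preserving neutrality. Adjust any factor that misses the experimental standard binding free energy. Since 0.85 is fitted to acetate and unvalidated in proteins, call the glutamate selective only if its preference clearly surpasses acetate's.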